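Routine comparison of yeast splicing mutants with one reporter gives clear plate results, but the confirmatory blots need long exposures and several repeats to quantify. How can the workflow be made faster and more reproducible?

If even wild type is faint, the reporter may splice too poorly for blots, since growth can need much less product than detection does. Keep it for plates, and test a few stronger versions, for example with shorter branchpoint to 3′ splice site spacing. For blots, pick an intermediate one whose product is clear in wild type and reduced in a known mutant, even if both strains grow with it.

To keep one reporter, move routine confirmation to RT-qPCR and save blots for the mutants you want to present. Measure spliced reporter with an exon junction primer and unspliced reporter with an intron-exon pair, then compare their ratio with wild type. This takes about a day and largely cancels differences in loading and plasmid copy number.

Grow three independent cultures per strain, harvest at an OD600 of about 0.5 to 0.8, and reverse transcribe 0.5 to 1 µg of DNase-treated RNA with random primers. Check primer efficiencies and junction specificity once, and include no-RT controls, wild type and a known splicing mutant in each batch. RT-PCR across the intron at about 22 to 28 cycles is a cheaper alternative that also reveals unexpected splice products, though it favors the shorter one and may also need the stronger reporter.

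If an efficiently spliced control is faint too, improve detection before adding repeats. For northerns, use 10 to 20 µg of RNA, a riboprobe and a phosphorimager. For westerns, try TCA extraction, titrate the antibody, and image digitally with total protein normalization. In either case, a dilution series of one large, aliquoted wild-type preparation shows the linear range and lets you compare blots.

Before switching, run the new reporter or assay on a few mutants you have already quantified, including a weak one, to confirm that it ranks them the same way.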